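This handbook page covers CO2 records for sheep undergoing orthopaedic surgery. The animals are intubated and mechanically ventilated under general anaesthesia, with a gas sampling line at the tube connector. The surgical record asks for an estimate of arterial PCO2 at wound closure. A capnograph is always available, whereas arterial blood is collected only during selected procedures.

1. Confirm stable circulation, tolerance of a pause and no breathing efforts, since efforts lower the reading.
2. Set expiration to 4 seconds so that slow lung regions empty.
3. Hold end-inspiration for 10 seconds to let gas equilibrate. Ordinary breaths read low, and longer expiration alone only partly helps.
4. Read the end of the first exhalation, then restore ventilation.
5. Add nothing for dead space, because in humans this reading already averages 1–2 mm Hg above arterial (SD about 3).
6. Check against pre-hold arterial samples, since those figures rest on limited human evidence.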